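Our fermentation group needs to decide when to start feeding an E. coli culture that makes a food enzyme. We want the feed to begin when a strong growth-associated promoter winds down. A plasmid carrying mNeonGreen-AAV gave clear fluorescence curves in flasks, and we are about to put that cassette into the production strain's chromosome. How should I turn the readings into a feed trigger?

A threshold borrowed from those flasks could start the feed immediately, since AAV may push a lone chromosomal copy down to background despite your strong promoter. Rebuild with the weaker ASV degradation tag first. mNeonGreen responds so strongly to tagging that ASV already clears half in about an hour.

That figure may not hold everywhere. Confirm brightness against nonfluorescent cells, and measure decay against a matched untagged integrant after blocking translation, in each growth phase before feeding. Then set the trigger from the new strain's curve, allowing for the measured lag.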